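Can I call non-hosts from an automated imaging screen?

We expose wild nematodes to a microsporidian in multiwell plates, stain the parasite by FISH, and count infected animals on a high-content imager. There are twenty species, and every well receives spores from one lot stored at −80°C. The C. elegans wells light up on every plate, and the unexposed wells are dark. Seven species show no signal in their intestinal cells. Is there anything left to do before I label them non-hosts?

Accepted answer: Yes. Rerun those seven with spores straight from purification that have never been frozen.

Your bright wells show that the staining works and that the lot still infects a permissive host. However, a lot held at −80°C can pass that test after losing its ability to infect a marginal host. Even a perfect imager cannot detect an infection that never started. Your thirteen positives stand.

For the rerun, do the following.

1. Maintain the parasite in live worms, and schedule larvae to be ready when you harvest it.
2. Purify the spores, filter away worms and eggs, count, and load the wells on the same day, with only a short wait on ice.
3. Give all species equal doses from that preparation, using two or more strains each. Add higher-dose wells, C. elegans wells, and spore-free wells.
4. Incubate at 23°C and score meronts and spores at about 72 hours. Since FISH requires fixation, prepare duplicate plates so you can recheck negatives at 120 hours.
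5. Run perhaps three rounds, each from a new purification. If imager bookings force you to split the panel, purify again and repeat the controls for each group.
6. Save spore age and storage history with the infected and total counts.

Label species that turn positive only now as weakly susceptible. Label the rest "no infection detected", stating the conditions. With zero infected among n animals, the 95% upper bound is roughly 3/n, or 1% for 300. Imaging more animals tightens that bound, but it still describes only the inoculum you used.

Support for the storage effect is very limited, and it is not known whether a larger frozen dose makes up for it. If you want frozen lots for future screens, run one preparation fresh and again after your intended storage time, matching doses and strains. Include the poorest host that fresh spores infect, and keep it on later plates as your sensitivity control.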